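Read hastily, a Pseudomonas mutant that indole fails to protect from an antibiotic has lost an essential gene. Yet it may be protected at another indole dose. Mutations can move the effective concentration, so the wild type's dose can miss it.

My other reading concerned mass spectrometry. Peptides with more charges than basic residues can fragment best at about half the default collision energy, probably because a loose proton eases cleavage. At the default they look hard to detect. Both failures really reflect a setting chosen for something else.

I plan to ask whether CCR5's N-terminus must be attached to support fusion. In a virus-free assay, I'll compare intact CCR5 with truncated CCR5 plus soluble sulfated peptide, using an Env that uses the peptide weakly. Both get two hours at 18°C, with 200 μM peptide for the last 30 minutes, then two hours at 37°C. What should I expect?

I'm giving an altered molecule its parent's conditions, which will understate its ability if its needs have shifted. Truncated CCR5 is my mutant, and the hold is my indole dose or collision energy. I expect little rescue, and I could wrongly conclude that attachment is nearly indispensable.

Unlike those cases, mine needs more than one dial turned. The slow step seems to be engagement of the truncated receptor, which requires bound peptide, so the first 90 minutes would be wasted. That receptor also engages poorly at 18°C.

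I'll include peptide from the moment of mixing, hold for two hours as warm as I can without fusion, about 27°C, and leave it in for the two hours at 37°C. Only the intact reference stays at 18°C.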